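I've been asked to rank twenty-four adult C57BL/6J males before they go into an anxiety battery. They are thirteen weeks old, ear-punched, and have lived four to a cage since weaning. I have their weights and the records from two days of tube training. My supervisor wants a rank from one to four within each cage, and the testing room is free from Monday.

Do these mice have relationships for the tube to measure? Ranks can stay unsettled for a week when singly housed strangers meet only in the tube, which is when home-cage resident-intruder encounters should come first. Mine have shared cages since weaning, so that concern does not apply, and ordinary testing can start Monday.

I'll run two round robins per cage daily for a week, reversing the order in the second, and accept ranks unchanged across four round robins. Results on stability vary between labs, so I'll also check that winners repeat above chance.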